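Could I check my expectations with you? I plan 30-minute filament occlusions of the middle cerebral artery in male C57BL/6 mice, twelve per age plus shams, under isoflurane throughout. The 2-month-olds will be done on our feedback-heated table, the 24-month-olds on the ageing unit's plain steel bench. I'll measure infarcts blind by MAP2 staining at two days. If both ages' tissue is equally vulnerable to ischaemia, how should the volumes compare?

With equal vulnerability and the same 30-minute occlusion, you'd first expect similar infarct volumes, give or take age differences in collateral supply.

But that assumes the brains are at the same temperature, and only your young mice are being warmed. Isoflurane suppresses thermoregulation and dilates skin vessels, while steel draws heat away quickly. Over surgery plus occlusion, an unheated mouse could lose roughly 3 to 5 °C or more. Is that enough to matter? Yes, because even two or three degrees of cooling during ischaemia is strongly protective, especially with an occlusion this short. Every old mouse gets that protection and no young one does. Shams have no infarct to reveal it, and blind scoring can't remove it.

I'd use feedback heating at 37 °C for both ages, record temperatures and match the warming during recovery. As planned, expect smaller infarcts in the old mice, which would look like resistance with age even if their tissue is just as vulnerable.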